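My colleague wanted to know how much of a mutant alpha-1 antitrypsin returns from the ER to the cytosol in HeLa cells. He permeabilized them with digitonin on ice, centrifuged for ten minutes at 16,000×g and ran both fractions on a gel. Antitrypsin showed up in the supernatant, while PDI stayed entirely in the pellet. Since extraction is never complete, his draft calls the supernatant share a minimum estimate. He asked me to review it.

Respin that supernatant at 100,000×g for 30 minutes at 4°C before quoting a number. The first spin leaves transport vesicles behind, and their antitrypsin has never crossed a membrane. PDI mostly remains in the ER, so its absence cannot exclude them. Check that the respin removes ERGIC-53, which marks such vesicles, then add trypsin without detergent to both supernatants. Free protein disappears, while enclosed protein survives until Triton is added. Meanwhile, replace "minimum estimate" with "upper bound on the free protein extracted," since vesicles could account for the entire band.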